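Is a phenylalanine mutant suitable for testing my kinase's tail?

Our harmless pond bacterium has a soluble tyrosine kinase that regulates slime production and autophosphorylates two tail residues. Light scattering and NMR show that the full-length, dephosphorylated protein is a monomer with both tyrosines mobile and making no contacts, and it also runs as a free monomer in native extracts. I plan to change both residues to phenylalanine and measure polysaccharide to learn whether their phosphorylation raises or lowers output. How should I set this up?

Best answer: Your mutant is a sensible choice. The substitution becomes misleading when an unphosphorylated tyrosine uses its hydroxyl to make an important contact, as can happen between subunits of oligomeric Wzc-like kinases. Phosphate and phenylalanine can then both break the contact, so the supposed unphosphorylated mimic behaves as though it were phosphorylated. Your protein is a monomer with free tyrosines in precisely the state where that contact would form. You can use the standard design.

1. Introduce both substitutions at the native locus, keeping the original promoter, and confirm them by sequencing. Retain independently made clones so that a stray mutation does not determine your answer.
2. Grow parent and mutant side by side in replicate cultures. Choose conditions in which the parent's tail is phosphorylated, since otherwise there is little for the substitution to prevent.
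3. Harvest at the same growth stage and collect both released and cell-associated polymer. Remove free medium sugars by precipitation and dialysis.
4. Measure carbohydrate against a standard curve, subtract a medium blank processed the same way, and divide by biomass. Report the mutant-to-parent ratio with a confidence interval. Judging slime by eye can miss an increase.
5. Blot the same cultures for total kinase and phosphotyrosine. You want comparable amounts of protein and loss of the tail signal in the mutant.
6. If output changes, restore the wild-type allele to check that it returns to normal, then make the single substitutions to see which site contributes.

Provided protein levels are comparable, a ratio below one indicates that tail phosphorylation promotes production, and a ratio above one indicates that it restrains production. A ratio close to one with a narrow interval means these sites have little effect under your growth conditions.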